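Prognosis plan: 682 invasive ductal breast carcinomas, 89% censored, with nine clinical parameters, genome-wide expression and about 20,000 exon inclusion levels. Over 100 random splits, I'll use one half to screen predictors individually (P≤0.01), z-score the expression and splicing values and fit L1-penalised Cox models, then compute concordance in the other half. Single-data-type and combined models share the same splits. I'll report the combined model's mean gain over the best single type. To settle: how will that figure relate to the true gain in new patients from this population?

The mean gain should be a roughly unbiased, though imprecise, estimate of the gain in new patients from this population, for models trained on about 341 cases.

Could the combined model win just by having more variables with which to fit noise? With only about 75 events, or 37 per half, screening will certainly admit false predictors, around 200 from splicing alone. However, screening and fitting use only the training half. Noise fitted there has no relationship to outcomes in the test half, so it tends to lower test concordance and cannot systematically inflate the gain. Shared splits also make the comparison paired. Choosing the best single type from test results is, if anything, slightly conservative.

Averaging 100 splits reduces the luck of partitioning, but they all reuse the same 75 events, so I won't treat them as independent replicates when expressing uncertainty. I'll report the mean paired difference as the held-out gain in concordance at this training size, with the event count alongside it.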